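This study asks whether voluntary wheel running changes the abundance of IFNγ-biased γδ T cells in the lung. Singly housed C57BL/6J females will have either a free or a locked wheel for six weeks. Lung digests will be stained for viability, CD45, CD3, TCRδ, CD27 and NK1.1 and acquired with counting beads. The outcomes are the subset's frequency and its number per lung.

The customary first choice is to count CD27⁺ NK1.1⁺ γδ T cells, and this study will do so. That definition becomes misleading in FVB/n mice, where NK1.1 is higher on CD27⁻, IL-17-biased cells, and it needs validation in untested backgrounds. These animals are C57BL/6J, in which NK1.1 does favor the IFNγ-biased subset, so the standard gate is appropriate.

An analyst blinded to wheel assignment will select viable single lymphocytes expressing CD45, CD3 and TCRδ. Thresholds for CD27 and NK1.1 will come from fluorescence-minus-one controls and will be applied equally to both groups. Frequency will be the double-positive count divided by the total γδ count. Number per lung will be double-positive events divided by bead events, multiplied by the beads added, and divided by the fraction of the digest stained.

Each mouse will contribute one value per outcome, and group differences will be reported with 95% confidence intervals. The population will be described as IFNγ-biased, because the panel measures surface phenotype and does not measure secretion.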